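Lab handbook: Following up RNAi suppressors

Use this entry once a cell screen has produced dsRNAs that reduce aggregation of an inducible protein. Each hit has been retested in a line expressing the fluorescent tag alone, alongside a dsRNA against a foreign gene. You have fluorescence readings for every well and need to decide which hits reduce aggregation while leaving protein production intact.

The reference wells contain a dsRNA too. One chance match to a host transcript could lower their expression, letting equally dim hits pass.

1. Search both control strands for 19-nucleotide host matches. Prefer none, because this reagent affects every comparison.
2. Most importantly, plate it beside untreated cells and an unrelated control, induced identically. Evidence for this bias is thin, so measure it locally.
3. Estimate each control-to-untreated ratio, c, with a confidence interval from independent experiments. Include per-cell intensity, since percent positive hides dimming.
4. Replace a control that alone reads low. If both fall equally, keep a dose-matched baseline, because dsRNA treatment itself is the likely cause.
5. For a biased control, provisionally multiply hit-to-control ratios by c. Retest against a validated control in both lines, since aggregation may also be affected.
6. Confirm hits with non-overlapping dsRNAs and rank them by expression change. Titrate the inducer and set your tolerance below the drop that alone alters aggregation.

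If all three references agree well within tolerance, no correction is needed.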